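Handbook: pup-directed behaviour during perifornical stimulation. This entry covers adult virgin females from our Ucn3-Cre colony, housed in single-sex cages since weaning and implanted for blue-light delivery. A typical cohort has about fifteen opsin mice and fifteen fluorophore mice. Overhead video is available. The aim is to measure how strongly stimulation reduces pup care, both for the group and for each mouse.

1. Allow no pup contact beforehand, including baselines, familiarisation or screening for retrievers. Even one unstimulated first encounter can establish parenting that stimulation no longer overrides. Counterbalancing exposes half the cohort to this risk. Habituate to the room and tether only.

2. Run laser ON, OFF, ON at fixed intervals, such as one day. Give controls identical order and light, because they measure the effect of practice.

3. Place two pups aged one to four days opposite the home nest. Test for five minutes from first snout contact, then remove them promptly to limit learning. Stop immediately if a pup is bitten.

4. Record pups retrieved, retrieval latency, time in the nest with pups and investigation bout length. Keep non-retrievers with censored latencies, since they may be the most suppressed.

5. Test the group-by-session interaction. Expect controls to improve and opsin mice to worsen in session three. Continue after an unremarkable first session, as there may be no overall group effect.

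6. For individual scores, calculate d = OFF − second ON for fraction retrieved and for fraction of time in the nest with pups. Correct each for practice with z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d. Average the two z values. Higher means more suppression.

7. Confirm that controls improve and that locomotion, expression and fibre placement do not explain the scores. Compare groups during OFF, because lingering suppression shrinks d.

8. Before calling scores traits, check that they vary more in opsin mice than controls and agree with latency changes. The score is unvalidated and rests on one noisy contrast.

This schedule cannot separate acute from cumulative effects. Evidence for the order effect is thin and clearest for latency, so pilot both orders in other circuits.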